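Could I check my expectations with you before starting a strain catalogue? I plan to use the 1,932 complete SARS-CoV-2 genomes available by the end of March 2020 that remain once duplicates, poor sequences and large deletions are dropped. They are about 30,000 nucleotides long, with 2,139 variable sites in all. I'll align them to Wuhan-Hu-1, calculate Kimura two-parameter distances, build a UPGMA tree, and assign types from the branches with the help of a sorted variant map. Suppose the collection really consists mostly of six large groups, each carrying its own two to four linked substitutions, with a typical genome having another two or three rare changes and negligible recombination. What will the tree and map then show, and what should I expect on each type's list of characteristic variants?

Let's start with what these tools expect. Kimura's distance was built for sequences diverged enough to need a correction for repeated substitutions. Ours differ at roughly five to fifteen positions in 30,000, so the correction does almost nothing and we are effectively counting differences, which is harmless.

UPGMA relies on something stronger, that all tips are about equally far from their ancestor. That suits long-diverged, clocklike sequences, whereas we have a handful of randomly accumulated mutations and different sampling dates. Could that scramble the groups? Two genomes in one group differ by about five rare changes. Two from different groups differ by those five plus roughly four to eight signature changes. A genome's private mutations add equally to its distance from everyone, so its own group remains nearest on average. It gets stranded only if it has so many, roughly seven or more, that whole groups join before it does. With a typical load of two or three, that should affect a small minority, and the map will still show their signatures.

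We might also wonder whether 2,139 variable sites will drown out perhaps twenty informative ones. But we have roughly 5,000 rare changes spread across those sites, so most occur in only one or a few genomes. Recurrent changes would have to be widely shared to compete, and with negligible recombination the signatures stay together.

So we should see six main clusters, matching six solid blocks on the sorted map against a sparse scatter of rare variants, with a few small clusters and outliers. Each type's list should contain its two to four linked substitutions, present in nearly all members and almost absent elsewhere. The rare changes will mark individuals or small subclusters and won't make the list. We can assign stragglers by signature, without reading the root or deep branching order as reliable ancestry.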